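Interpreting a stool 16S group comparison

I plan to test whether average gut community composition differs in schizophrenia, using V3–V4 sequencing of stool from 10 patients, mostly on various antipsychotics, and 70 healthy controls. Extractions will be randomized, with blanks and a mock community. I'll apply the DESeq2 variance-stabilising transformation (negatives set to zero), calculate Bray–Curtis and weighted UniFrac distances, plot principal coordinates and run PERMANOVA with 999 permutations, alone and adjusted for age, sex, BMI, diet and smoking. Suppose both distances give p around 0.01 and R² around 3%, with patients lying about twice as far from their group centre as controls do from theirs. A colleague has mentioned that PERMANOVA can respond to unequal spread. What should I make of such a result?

If I imagine reporting a shift in average composition and being wrong, with clean blanks and an accurate mock community, I have to look at the permutation step, which neither control sees. Shuffling labels assumes that samples are exchangeable. Here the small group is the more scattered one, which is the arrangement that makes PERMANOVA reject too readily. The centre of ten scattered patients wanders much further by chance than the centre of ten people drawn mostly from the tighter controls.

Could that be large enough? Twice the distance means roughly four times the variance. Setting control variance to 1 and assuming identical true centres, I expect a between-group sum of squares of about (10 × 70/80) × (4/10 + 1/70), or 3.6. The within-group sum is about 9 × 4 + 69, or 105. That gives an R² of roughly 3.3%, against the 1.3% expected under shuffling. Unequal spread alone therefore predicts essentially the whole result, and could readily give p around 0.01. Agreement between the two distances doesn't reassure me, since both show the same imbalance, and covariate adjustment doesn't repair it.

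I would not take this as evidence that average composition differs, although a shift remains possible. The likeliest reading is that these patients are more heterogeneous, perhaps partly because of their varied medication. I would confirm that with PERMDISP, using the small-sample bias correction, and test the centres with a dispersion-robust method, such as modified PERMANOVA with separate group variances and bootstrapping. I expect the significance of the shift to disappear.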